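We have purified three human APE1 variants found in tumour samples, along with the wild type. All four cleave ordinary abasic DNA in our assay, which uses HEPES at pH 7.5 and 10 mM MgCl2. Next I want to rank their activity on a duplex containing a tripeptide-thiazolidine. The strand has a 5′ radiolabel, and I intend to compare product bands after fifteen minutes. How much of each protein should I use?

Settle the magnesium concentration before the protein dose. In your present buffer, even micromolar wild type may scarcely touch the adduct, making all four look inactive. Any product could come from contaminating abasic DNA.

Run a parallel set in nucleotide incision buffer: 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Correct for EDTA in each protein stock, or unequal carryover could distort your ranking.

Titrate every protein from 0.1 to about 600 nM on freshly annealed duplex at 30°C. Wild type should level off around 10–20 nM, although evidence is limited to one adduct and variants may differ. Collect samples at 0, 5, 10, 20, 30 and 40 minutes, and incubate sluggish variants longer.

Plot ln(adduct fraction remaining) against time to obtain −k, comparing matching phases and checking against enzyme-free and EDTA controls. Finally, move the label to the 3′ end. A fragment migrating more slowly than the abasic product confirms that the cut DNA still holds the peptide. Report rankings separately for each buffer.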